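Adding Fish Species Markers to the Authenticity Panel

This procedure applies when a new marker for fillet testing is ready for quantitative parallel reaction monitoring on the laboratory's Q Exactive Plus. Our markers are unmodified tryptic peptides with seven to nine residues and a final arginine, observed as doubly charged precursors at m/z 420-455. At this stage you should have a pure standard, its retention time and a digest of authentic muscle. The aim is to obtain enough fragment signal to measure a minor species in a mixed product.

1. Set direct collision energy (CE) to the instrument minimum of 10. Markers like ours usually respond best at 10-12. The familiar normalized setting of 27 corresponds to about 20-22, which probably overfragments these easily cleaved peptides, and small reductions from it remain too high.

2. Raise CE by 2 with each injection, stopping after a clear decrease. The expected range is based on limited evidence, and some markers will need more.

3. Plot individual and total areas for approximately ten major fragments, because different fragments can favor different energies.

4. Accept a curve that falls throughout. Enter "maximum at instrument limit" in the record, since the real peak may lie below the available range.

5. Choose a quantifier that is free of interference in muscle digest, as the most intense ion is often contaminated. Assign CE from that quantifier's plot, while retaining sufficient qualifier signal to verify ion ratios.

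6. Inject three replicates at the assigned CE and three at the normalized setting of 27. This shows whether the change benefits your particular marker.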